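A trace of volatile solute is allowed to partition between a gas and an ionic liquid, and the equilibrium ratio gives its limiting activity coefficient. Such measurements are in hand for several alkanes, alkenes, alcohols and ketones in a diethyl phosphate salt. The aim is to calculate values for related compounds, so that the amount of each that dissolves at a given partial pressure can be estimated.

The solutes span hydrocarbons and polar families, and absolute amounts are wanted. At high dilution, x = p/(γ∞p°), where p° is the pure solute's vapor pressure. A tenfold excess in γ∞ therefore means a tenfold deficit in uptake.

Write ln(predicted/measured) = b + ε, with b a family's bias and ε its scatter. Raising the COSMO-RS level shifts b without reliably shrinking it. For hydrocarbons, inexpensive BP-SVP-AM1 usually lands nearest, though low, while BP-TZVP falls further short. BP-TZVPD-FINE overshoots alkanes roughly tenfold, yet suits alcohols, ketones and ethers best.

The mean square of that logarithm equals b² plus the variance, so minimizing it accounts for both errors. Run all three levels with matching solute and ion files, halving γ∞ if it is still on a separate-ion basis. Then give each family the level with the smallest root mean square. Rank agreement cannot reveal b.

Prefer measurements where they exist, and allow about twofold uncertainty elsewhere. Laboratories disagree on this pattern, so let your own residuals confirm it.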